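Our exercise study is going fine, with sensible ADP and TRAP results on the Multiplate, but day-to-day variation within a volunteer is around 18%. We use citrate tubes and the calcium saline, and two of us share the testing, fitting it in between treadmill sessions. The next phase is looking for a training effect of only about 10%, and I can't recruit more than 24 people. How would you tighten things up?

I'd fix the timing first. Citrated blood changes as it stands, so fitting tests between treadmill sessions is probably your biggest avoidable source of variation.

1. Test at a fixed interval after collection, such as 45 ± 5 minutes, with one person free to do it. Don't squeeze a test in before 30 minutes, because with calcium saline both ADP and TRAP can read about a third low just after the draw. Record each delay, keep tubes capped at room temperature and run agonists in the same order.
2. Standardise the volunteer. Sample at the same morning hour, fasted, after 15 minutes seated, with no caffeine that day and no aspirin or NSAIDs for ten days. Take post-training samples about 48 hours after the last session to avoid acute exercise effects.
3. Measure on two or three separate days both before and after training, and average them. Duplicate cells help too, but only reduce analytical noise.
4. Use a 21G needle, minimal tourniquet, a discard tube and fully filled tubes.
5. Keep each volunteer with one operator, using the electronic pipette, prewarmed diluent and the full three minute incubation.
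6. Reserve one lot of cells and reagents, and freeze single use agonist aliquots within their stated storage life.

The repeat visits matter most for power. With an 18% CV and 24 people measured once before and once after, you have only about 45% power to detect a 10% change. Two visits at each stage give roughly 75%, and three give nearly 90%. Cutting the CV to 12% and using two visits gives over 95%. These figures assume a paired comparison and a similar response in everyone. If the 24 include a control group, even that last design gives only about 50%, so consider three visits and adjust for baseline.

Before starting, try the new routine in six volunteers on three days, in duplicate. Poor duplicates point to technique, while good duplicates with differing days point to collection or biology. If variation stays high, compare hirudin tubes, which avoid recalcification, but don't switch midway. Choose one primary agonist in advance, and record platelet count and haematocrit, since training expands plasma volume.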